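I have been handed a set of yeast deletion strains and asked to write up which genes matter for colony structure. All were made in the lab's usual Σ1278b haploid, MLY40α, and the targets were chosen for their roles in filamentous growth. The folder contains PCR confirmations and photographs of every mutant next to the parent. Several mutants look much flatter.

The parent's name stops me, because MLY40α is the stock with a nonsense change at RIM15 codon 406. Until I have sequenced it, I should read every label as "deletion plus rim15." The handsome control colonies do not reassure me. That allele does little until something like TPK2 or MGA1 is also missing, and then much of the structure goes. Nor can I lean on the filamentation roles, which predict wrinkling poorly.

My priority is to verify RIM15 in MLY41a and rebuild the deletions there. I will grow them with that parent on yeast extract and peptone agar containing 0.5% glucose and score them blind on day six.

Where old and new disagree, I cannot immediately blame RIM15, since being MATα costs a little complexity too. I will cross the new knockout to a differently marked rim15Δ and compare wild-type, single and double segregants within each mating type. I only know of qualitative support for those two genes, so the other targets remain open questions.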